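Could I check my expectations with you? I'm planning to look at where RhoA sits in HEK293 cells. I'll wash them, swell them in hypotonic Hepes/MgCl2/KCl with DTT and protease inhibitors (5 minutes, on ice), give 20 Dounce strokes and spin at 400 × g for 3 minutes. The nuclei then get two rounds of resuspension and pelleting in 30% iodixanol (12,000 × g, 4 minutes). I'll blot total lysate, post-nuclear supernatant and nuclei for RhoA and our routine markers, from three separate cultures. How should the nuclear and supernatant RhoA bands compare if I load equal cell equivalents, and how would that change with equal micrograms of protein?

Most RhoA is either cytosolic, bound to RhoGDI, or attached to membranes, and both pools should largely stay in your 400 × g supernatant. I'd guess only a few percent is nuclear. Could enough of the rest come down to distort the comparison? Well, 30% iodixanol is roughly 1.16 g/mL, so nuclei pellet while plasma membrane and endosomes tend to float. Two resuspensions should also dilute trapped cytosol a hundredfold or more, and your markers would reveal appreciable carryover. I wouldn't expect that to change the pattern.

That leaves the loading. If nuclei contain roughly 15% of the recovered protein, equal micrograms puts about six times as many cells' worth in the nuclear lane. Taking 5% nuclear RhoA for illustration, a band ratio of about 1:20 becomes about 1:3.

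So with equal cell equivalents, expect a faint nuclear band and a strong supernatant band close to the total lysate. With equal protein, the nuclear band should be several times more prominent, though probably still weaker than the supernatant.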